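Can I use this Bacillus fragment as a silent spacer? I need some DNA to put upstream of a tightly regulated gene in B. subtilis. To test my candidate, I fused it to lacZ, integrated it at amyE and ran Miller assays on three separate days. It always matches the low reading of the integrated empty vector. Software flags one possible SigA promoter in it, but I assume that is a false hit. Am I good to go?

Calling it silent now could put a weak promoter right in front of your regulated gene. The empty vector tells you the background without your spacer. With the spacer present, background might be lower, perhaps because less read-through reaches lacZ, and a real promoter could be making up the difference. You would get that same match every day you repeated it, so your result is still undecided.

SigA is the Bacillus counterpart of sigma-70, so change the conserved T at −7 of the predicted −10 element to A, leaving everything else identical. Scan both strands for other candidates, and make sure your baseline construct lacks all those facing lacZ. Integrate it at amyE and assay it with your two existing strains in the same medium.

Activity is the original spacer's mean minus the fully mutated spacer's mean. If the mutant is consistently lower, your spacer is active, however well it matches the empty vector. If it isn't lower, you have detected no activity from that element under those conditions, though the software could have missed another promoter.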